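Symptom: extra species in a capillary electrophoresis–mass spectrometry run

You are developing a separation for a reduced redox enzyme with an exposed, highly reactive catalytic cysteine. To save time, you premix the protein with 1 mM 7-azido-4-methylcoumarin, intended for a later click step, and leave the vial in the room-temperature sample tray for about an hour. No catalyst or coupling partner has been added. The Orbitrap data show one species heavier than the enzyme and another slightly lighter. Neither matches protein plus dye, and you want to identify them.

Likely cause: The dye may have reacted in the vial. Millimolar aryl azides can modify a reactive cysteine in that time without copper or alkyne. Nitrogen leaves as the sulfenamide forms, which is why adding the full dye mass gives no match.

Diagnosis: Subtract 28.01 Da from the average mass of the azide. Here, 201.18 − 28.01 predicts a shift of +173.17 Da from the reduced enzyme. Compare the lighter species with sulfur loss at −32.06 Da, taking care to distinguish dehydroalanine at −34.08 Da. Published support for this pattern is slim and involves a different coumarin, so verify it. Neither species should appear with solvent alone or when the cysteine is capped beforehand.

Next, reinject with less in-source activation. If signal moves from the lighter species to the heavier one, the adduct is probably fragmenting, and counting only the heavier peak will underestimate modification.

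Remedy: Keep the dye and reduced enzyme apart while samples wait, or cap the thiol if your experiment permits. Establish any acceptable holding time with a time course at your own dye concentration.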